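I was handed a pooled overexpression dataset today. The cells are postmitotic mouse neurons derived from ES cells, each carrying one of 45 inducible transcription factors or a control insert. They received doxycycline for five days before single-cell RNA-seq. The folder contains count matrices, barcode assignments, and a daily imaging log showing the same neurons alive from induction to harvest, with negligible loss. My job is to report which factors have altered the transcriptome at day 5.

My first question is whether the sequenced cells fairly represent those that were induced. Five days would worry me in ES cells growing in serum plus LIF. There, a potent factor acts within a day, after which its cells fall behind through slower division and death. I would want a 24-hour harvest before the strongest hits became scarce.

That loss requires a difference in division or survival. These neurons do not divide, so none can outgrow the others, and the log shows that they stayed alive. I can use the day 5 data as they are.

I will remove the 45 factors' own genes so that overexpression alone cannot create a hit, then compute about 50 principal components. For every cell I will take its distance d from the control centroid and calculate (d − mean)/SD, using the mean and SD of the control distances. I will call hits by Mann–Whitney comparison with controls at adjusted P < 0.01 and list the cell numbers beside them. I see no reason to request another harvest.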